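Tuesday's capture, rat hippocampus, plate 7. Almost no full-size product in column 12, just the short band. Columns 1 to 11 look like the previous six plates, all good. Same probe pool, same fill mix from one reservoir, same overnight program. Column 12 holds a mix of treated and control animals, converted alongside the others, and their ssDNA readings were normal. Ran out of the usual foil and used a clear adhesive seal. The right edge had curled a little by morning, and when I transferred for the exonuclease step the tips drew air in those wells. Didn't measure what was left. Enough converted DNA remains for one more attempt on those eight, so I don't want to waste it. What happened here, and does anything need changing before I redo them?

Column 12 almost certainly evaporated overnight where the seal lifted. The curled edge and the tips drawing air both point to it, and the other eleven columns clear the probes, fill mix and program. Losing water concentrates salts and probe and spoils the fill and ligation, leaving the short band, most likely empty circles or probe-derived product. A short delivery from the reservoir on the last column is a distant second, and wouldn't explain the curl.

The chemistry doesn't need changing. For the repeat, I'd do the following.

1. Go back to the usual foil, pressed down firmly with a roller, especially along the edges. If it hasn't arrived, use PCR strips with tight caps.
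2. Put the eight samples in central positions, and check that the heated lid is on and pressing on the seal or caps.
3. If you're using anything other than the usual foil and plate, first run water at the reaction volume through the overnight program and measure what's left. That costs a night and no DNA.
4. Keep the input, probe amount and timings the same, so that they're comparable with the other plates. Include a no-template well and, if you have spare, a sample that worked on plate 7.
5. Make the fill mix with some excess and check the tips as you dispense. Spin down before opening, use a fresh seal each time, and compare levels with a well holding the expected volume.
6. Amplify only part of each capture, so that a PCR mishap doesn't cost you the sample.

If the volumes hold and the control works but those eight still fail, suspect their converted DNA and reconvert from genomic stock, if you have any. I don't expect that.

Leave the original column 12 products out of the pool, even if there's a faint full-size band, as they'll represent very few molecules. Record the repeats as a separate batch. With both treated and control animals among them, that should be easy to allow for.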